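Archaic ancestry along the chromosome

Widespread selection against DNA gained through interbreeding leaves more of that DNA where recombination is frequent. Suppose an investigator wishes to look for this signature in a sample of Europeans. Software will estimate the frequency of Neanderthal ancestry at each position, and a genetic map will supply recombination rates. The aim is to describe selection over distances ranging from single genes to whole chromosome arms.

The natural first move is to correlate one ancestry map with recombination. Yet European Neanderthal maps from different programs match well above several megabases and poorly at tens to hundreds of kilobases. At the finest scales some give a negative correlation, probably through uneven detection.

Therefore, map the same individuals with two programs, varying the probability threshold. Separate the signals by scale with wavelets, and at each scale correlate the maps with one another and with recombination. Where results conflict, begin by trying to confine inference to the scales that give consistent answers.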